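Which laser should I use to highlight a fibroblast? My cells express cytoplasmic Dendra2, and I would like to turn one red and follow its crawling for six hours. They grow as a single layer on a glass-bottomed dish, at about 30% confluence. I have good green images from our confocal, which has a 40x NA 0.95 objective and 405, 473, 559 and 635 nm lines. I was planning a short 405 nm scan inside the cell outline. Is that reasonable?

Best answer: Yes, go ahead with 405 nm.

That wavelength causes trouble when labeled cells are stacked along the optical axis, as in a densely labeled embryo. It converts protein above and below the focal plane, so neighbors at other depths turn red too. In that setting you would use primed conversion, scanning weak 473 nm and much stronger 635 nm light together through an objective of about NA 1.30.

Your fibroblasts form one sparse layer. The cone passes through glass, your chosen cell and culture medium, so it has no other Dendra2 to convert. Tighter confinement in depth would gain you nothing, and your objective is fine.

Take a red image first as a baseline. Draw a region well inside a cell that stands clear of its neighbors, and scan briefly at low 405 nm power. Check with 559 nm excitation, and repeat until the cell is easy to recognize. Use the smallest dose that works, since violet light can stress cells. Confirm that it still moves like the unconverted ones, and start your time-lapse.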